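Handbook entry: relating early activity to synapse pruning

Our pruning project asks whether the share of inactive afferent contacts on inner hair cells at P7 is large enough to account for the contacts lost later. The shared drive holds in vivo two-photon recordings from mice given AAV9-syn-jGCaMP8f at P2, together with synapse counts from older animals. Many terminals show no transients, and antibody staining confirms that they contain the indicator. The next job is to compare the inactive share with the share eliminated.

A quick comparison would probably count many working contacts as inactive. This viral labelling can miss around nine in ten of the events a transgenic reveals, apparently because expression is too weak.

1. **Repeat the imaging in Snap25-GCaMP6s pups.** Small terminals need adequate live brightness, which antibody staining cannot establish.
2. **Keep the duct sealed and record pillar and modiolar sides for at least five minutes.** Rupture and location both affect activity.
3. **Replace breath-blurred frames, correct drift and interpolate gaps.** This limits artefacts while preserving timing.
4. **Outline terminals on the mean image with top-hat filtering and Voronoi-Otsu labelling.** Visible but quiet terminals are then included.
5. **Calculate (F − F0)/F0 from baseline F0.** To reject noise, require peaks above twice the trace's standard deviation and wider than 200 ms at half maximum.
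6. **Report inactive terminals among those visible, with the duration.** Even transgenics may miss events, so treat this share as a ceiling.
7. **Plot rate against brightness and noise.** The expression explanation remains unproven, and silence concentrated in dim terminals would support it.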